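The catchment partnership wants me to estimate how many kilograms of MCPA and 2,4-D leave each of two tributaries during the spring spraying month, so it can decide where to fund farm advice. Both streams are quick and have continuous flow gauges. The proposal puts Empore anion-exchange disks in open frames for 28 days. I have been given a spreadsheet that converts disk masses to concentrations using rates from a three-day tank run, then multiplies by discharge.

Open frames mean four weeks of current on bare disks, which can start breaking down after about one. I might retrieve little that I can process. Any survivors could be nearing equilibrium, which would understate loads and might misdirect the funding. Bare disks suit one-to-four-day screening. Their lifetime is only loosely known, and spares in each stream would let me check it.

For loads, I will fit 0.2 µm polyethersulfone membranes and replace the spreadsheet's rates by calibrating covered disks in renewed, spiked stream water. I will fit M(t) = M∞(1 − exp(−kt)), regress mass on time up to ln(2)/k, and divide the slope by mean concentration to get Rs.

Because even covered disks can reach half of equilibrium in six days, the faster compound sets the changeover interval. I will stretch it only if later points barely affect the slope.

Each interval's load is approximately M/(Rs × t) times the water volume discharged, and I will sum these over the month. Those concentrations are time-weighted, so I must flag possible bias if herbicide peaks coincide with storms.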